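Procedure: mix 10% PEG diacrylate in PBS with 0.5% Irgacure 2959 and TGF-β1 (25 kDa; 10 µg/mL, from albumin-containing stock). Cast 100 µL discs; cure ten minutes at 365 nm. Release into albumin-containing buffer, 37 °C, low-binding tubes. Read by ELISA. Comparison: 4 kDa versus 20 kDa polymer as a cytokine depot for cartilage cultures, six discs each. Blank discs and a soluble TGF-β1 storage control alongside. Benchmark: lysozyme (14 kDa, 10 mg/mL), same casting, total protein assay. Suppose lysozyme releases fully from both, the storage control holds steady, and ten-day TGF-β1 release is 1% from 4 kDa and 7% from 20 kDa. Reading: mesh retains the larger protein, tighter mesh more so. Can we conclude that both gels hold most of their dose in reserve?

Each disc starts with 1 µg of TGF-β1, so you've detected 10 ng from one gel and 70 ng from the other. Where could the rest be? It could stick to tubes or decay after release, but albumin, low-binding plastic and the steady storage control argue against that. It could be trapped intact, since the protein is a few nanometres across and the tighter mesh is plausibly on that scale. That would fit the ranking.

Before it can diffuse anywhere, though, it sits through ten minutes of radical polymerisation. Radicals can oxidise it, disrupt its disulfides or graft it onto PEG. Tethered protein would stay in the gel, while damaged protein could leave and be invisible to the ELISA. The storage control never experiences curing, and blank discs contain no cytokine, so neither tests this.

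Does lysozyme reassure us? It went through the same cure, but at a thousand times the mass concentration. Losing 10 µg would be just 1% of its load, yet that's ten times your entire TGF-β1 dose. A total protein assay also counts damaged molecules that an antibody might miss. Albumin from the stock may absorb some radicals, but we can't assume it protects fully.

And the sevenfold difference doesn't isolate mesh size. At equal weight percent, the 4 kDa mixture has five times the acrylate concentration, so it could both modify more protein and form a tighter network. Even if mesh explains the whole ranking, that wouldn't show that the missing 93 to 99% is intact or releasable.

So no, we can't call it a reserve yet. I'd first run TGF-β1 through the same cure with non-gelling PEG monoacrylate, matched to each formulation's acrylate concentration, and compare ELISA recovery with unilluminated mixtures. With no mesh to hold it, poor recovery would point to loss during curing. If recovery is good, retention becomes much more credible, and I'd then confirm that crushed discs give up substantial bioactive TGF-β1 before using them as depots.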